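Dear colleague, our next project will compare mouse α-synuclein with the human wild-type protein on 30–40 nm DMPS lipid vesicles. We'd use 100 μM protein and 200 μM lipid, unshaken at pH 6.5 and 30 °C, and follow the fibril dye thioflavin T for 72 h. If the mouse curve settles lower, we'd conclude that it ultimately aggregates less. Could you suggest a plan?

Extend the run to 400 h. In this assay the human variants E46K and G51D lag behind wild type at 100 h, then outshine it roughly fiftyfold or more. I can't say whether mouse protein does likewise, but if so, 72 h could give you the reverse order.

Include human G51D as a positive control, add lipid-free wells, seal the plate and use low gain. Troubleshoot and repeat if G51D never surges. Otherwise, examine late risers for fibrils, and decide which protein aggregated less by measuring what remains soluble at the end.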